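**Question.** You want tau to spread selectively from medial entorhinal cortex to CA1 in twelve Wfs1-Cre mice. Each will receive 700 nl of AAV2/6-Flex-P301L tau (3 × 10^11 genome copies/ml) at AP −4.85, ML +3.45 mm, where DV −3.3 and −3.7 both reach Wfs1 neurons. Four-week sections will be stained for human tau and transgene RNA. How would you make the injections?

**Model answer.** Stray viral expression is the obvious worry, since CA1 also expresses Wfs1, but the RNA stain will expose it. Less obviously, one marker is being trusted to select one cell type throughout a region. Markers often label additional types beyond where they were characterised. Smooth muscle actin identifies activated fibroblasts in injured mammalian hearts, yet labels other cells in surgically injured zebrafish hearts.

Here, some Wfs1 neurons may be dentate-projecting stellate cells. That explanation is unproven, but deeper injections do lose the required selectivity: DV −3.7 gives dentate spread with weaker CA1 labelling.

Since Wfs1-Cre alone does not confine spread, I would inject at DV −3.3, which favours CA1. I would first pilot both depths with a Cre-dependent reporter, co-staining for Wfs1 and reelin and locating the terminals. I would then map every tau injection blind to outcome, keeping ventral placements separate.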